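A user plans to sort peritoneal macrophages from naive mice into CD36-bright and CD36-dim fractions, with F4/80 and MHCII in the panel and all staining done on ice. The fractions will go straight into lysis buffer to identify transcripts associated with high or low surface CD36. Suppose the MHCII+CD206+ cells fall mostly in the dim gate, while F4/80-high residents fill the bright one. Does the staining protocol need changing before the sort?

The fractions in this experiment are defined by surface CD36 itself, and the antibody serves only to set the sort gates. Cold staining is the correct way to do that.

**When this pattern causes trouble.** It misleads anyone who reads CD36 brightness as fatty acid uptake. In the naive peritoneum, the dimmer MHCII+CD206+ macrophages take up more of the fluorescent fatty acid BODIPY C16 ex vivo than the brighter residents. A project that ranks those subsets for uptake therefore has to measure it directly.

**Why this sort is unaffected.** The comparison concerns transcripts in cells with more or less CD36 on their surface, so no inference about uptake is involved. MHCII+ cells are expected to stain more weakly, and their position in the dim gate does not indicate a fault.

**Action.** Keep the cells and antibodies on ice, gate on live single macrophages, and set the CD36 boundaries with the usual staining controls. Sort as planned, and label the tubes as surface CD36-bright and surface CD36-dim.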